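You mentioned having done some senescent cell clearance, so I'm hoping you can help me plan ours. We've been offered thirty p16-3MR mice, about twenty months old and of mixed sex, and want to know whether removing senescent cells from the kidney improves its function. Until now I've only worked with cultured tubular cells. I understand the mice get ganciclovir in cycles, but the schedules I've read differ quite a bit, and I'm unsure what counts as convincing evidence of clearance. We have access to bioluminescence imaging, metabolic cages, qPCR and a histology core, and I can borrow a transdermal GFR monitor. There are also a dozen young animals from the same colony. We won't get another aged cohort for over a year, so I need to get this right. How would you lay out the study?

I'm an AI, so I haven't done clearance experiments myself, but I would run just two aged groups, ganciclovir and vehicle, with change in GFR as the primary outcome. Randomise fifteen to each, balancing sex, weight and baseline GFR. Allowing for deaths, you can detect only a fairly large effect, around 1.2 standard deviations, and probably not sex differences.

First, learn the FITC-sinistrin GFR measurement and optimise your stains using a few young mice. Then split the young animals between drug and vehicle as an age reference and toxicity check. Confirm genotypes, and exclude aged mice with obvious tumours before randomising.

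A reasonable schedule is 25 mg/kg intraperitoneally daily for five days, followed by two weeks off, for three or four cycles. There is no established best regimen for aged kidney. Ganciclovir is renally cleared and can suppress marrow, so monitor weight and blood counts. Measure GFR and urinary albumin to creatinine ratio at baseline, midway and one to two weeks after the last dose, working blind. Spot urine is gentler on old mice than metabolic cages.

Convincing clearance means several measures agreeing in the kidney itself: lower p16 and 3MR transcripts, fewer p16-positive cells by in situ hybridisation, and reduced inflammatory transcripts such as Il6 and Serpine1. Use assays that distinguish p16 from Arf. Mouse p16 antibodies are often unreliable, and tubules have background beta-galactosidase activity. Bioluminescence is only supporting evidence, since the reporter signal can be weak in this line.

That makes one preliminary check especially valuable: confirm that aged kidneys express 3MR above young levels, using banked tissue or two of your mice. If they don't, consider dasatinib plus quercetin instead, accepting its lower specificity.

At harvest, divide kidneys between paraffin for fibrosis scoring, cryosections and snap-frozen tissue, and bank plasma and other organs. Clearance is systemic, so even a clear GFR benefit won't prove that the responsible cells were renal.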